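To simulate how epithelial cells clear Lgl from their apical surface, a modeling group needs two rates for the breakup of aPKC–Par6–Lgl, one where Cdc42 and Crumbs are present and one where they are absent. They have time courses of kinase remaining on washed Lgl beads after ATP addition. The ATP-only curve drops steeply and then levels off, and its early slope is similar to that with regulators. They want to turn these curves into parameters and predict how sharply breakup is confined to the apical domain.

Start from what the beads carry. Catalysis leaves ADP in the kinase, but washing can remove it. Suppose a fraction P keeps ADP and releases at slow rate s, while the empty remainder binds ATP immediately and releases at rate k. Retained kinase, normalized to substrate and time zero, is

F(t) = P exp(−st) + (1 − P)exp(−kt).

When st is small, this becomes

F(t) = P + (1 − P)exp(−kt).

The early slope therefore reflects complexes emptied during preparation. Using it as the basal rate would make the simulated complex fall apart everywhere.

To measure s, push P toward one. Preload beads with 10 µM ADP and 10 mM MgCl₂ until longer loading no longer reduces ATP-only release. Without washing, add 100 µM ATP with or without regulators, including controls lacking ATP. Refit both curves, treating a nearly flat one as an upper bound on the rate.

Keep the ADP-to-ATP ratio fixed, because competition affects both rates. ADP occupancy in cells remains an assumption, so test how strongly the prediction depends on it.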